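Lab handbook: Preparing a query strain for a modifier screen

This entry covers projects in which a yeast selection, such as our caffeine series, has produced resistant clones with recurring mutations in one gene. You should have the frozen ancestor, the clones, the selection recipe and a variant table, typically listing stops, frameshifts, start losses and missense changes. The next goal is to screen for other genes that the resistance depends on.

1. **Pick several evolved alleles, including a missense and an apparent null.** Do not default to the collection knockout. Deletions often mimic disruptive alleles, but can instead cause sensitivity, leaving your screen with no resistance to modify.
2. **Recreate each exact change at the ancestor's native locus.** This step matters most, because preserving the remaining coding and regulatory sequence preserves any function the allele retains. Put the same screening marker in the control so that marker effects are accounted for.
3. **Spot tenfold dilutions on the original selecting medium and unstressed medium.** Include ancestor, reconstructions, evolved clones and any available deletion. Use no proxy drug or reporter, because shared responses can hide opposite growth under selection.
4. **Choose a reconstruction that matches its evolved clone.** That match shows the query allele is sufficient. Accept the deletion as a substitute only if it also matches. Its sensitivity would not rule out the gene.
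5. **Backcross the evolved clone before scaling up.** Two resistant spores per tetrad, both carrying the allele, support a single locus. If reconstruction fell short, use the cross to find what the query lacks.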